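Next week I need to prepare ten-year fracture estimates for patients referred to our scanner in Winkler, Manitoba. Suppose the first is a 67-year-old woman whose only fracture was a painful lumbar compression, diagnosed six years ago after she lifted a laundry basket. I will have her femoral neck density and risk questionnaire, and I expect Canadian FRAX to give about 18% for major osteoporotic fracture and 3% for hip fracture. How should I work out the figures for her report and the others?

Ticking previous fracture won't be enough, since FRAX runs low in our referrals after clinical vertebral fractures more than two years old. I'll enter her density and fracture as usual, then multiply the major osteoporotic figure by 1.3, turning 18% into about 23%. Her hip figure stays at 3%. For anyone with at least two old, qualifying low-trauma fractures, I'll use 1.3 and also multiply hip probability by 1.7. A lone hip fracture gets neither factor. I'll report her at 23% and note that guidelines often make a vertebral fracture high risk regardless.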